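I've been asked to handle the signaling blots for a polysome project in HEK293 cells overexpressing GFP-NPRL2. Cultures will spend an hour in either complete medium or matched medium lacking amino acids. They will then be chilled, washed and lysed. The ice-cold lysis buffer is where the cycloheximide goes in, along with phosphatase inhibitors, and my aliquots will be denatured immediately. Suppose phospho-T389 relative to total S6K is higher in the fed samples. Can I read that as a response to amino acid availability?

These bands record phosphorylation established while the cells were alive. Had I treated living cultures with cycloheximide, short-lived proteins would have gone unreplaced. Overexpressed tagged NPRL2, part of an mTORC1 inhibitor, can vanish quickly that way, though whether its loss activates mTORC1 is unsettled.

But our drug first appears at lysis, on ice. Neither culture meets it during the hour that matters, and we vary the amino acids directly. I'll compare the ratios across replicates as usual and read a higher fed value as a response to amino acid availability.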